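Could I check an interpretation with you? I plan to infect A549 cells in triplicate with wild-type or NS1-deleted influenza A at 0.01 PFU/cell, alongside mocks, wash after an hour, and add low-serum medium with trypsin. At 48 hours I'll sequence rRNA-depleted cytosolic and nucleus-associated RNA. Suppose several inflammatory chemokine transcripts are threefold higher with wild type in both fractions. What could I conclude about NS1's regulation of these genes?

You could conclude that wild-type cultures contain more of these transcripts at 48 hours, but not that NS1 regulates them. At 0.01 PFU/cell, only about 1% of cells start out productively infected, so what you harvest depends mostly on spread. With trypsin present, wild type should reach much of the monolayer. The deletion virus lacks its main interferon antagonist, and A549 cells make and respond to interferon, so it should stall early. You'd be comparing a heavily infected culture with a sparsely infected one.

Could that account for threefold? Easily. If wild type infected, say, thirty times as many cells, each could make a tenth as much chemokine RNA and still give your result. NS1 might actually be suppressing these genes. Agreement between fractions doesn't help, since both come from the same cultures, and mocks only set the baseline.

I'd compare a single cycle instead, harvesting at roughly 8 hours with most cells infected, and confirm similar infection by NP staining and viral RNA levels.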